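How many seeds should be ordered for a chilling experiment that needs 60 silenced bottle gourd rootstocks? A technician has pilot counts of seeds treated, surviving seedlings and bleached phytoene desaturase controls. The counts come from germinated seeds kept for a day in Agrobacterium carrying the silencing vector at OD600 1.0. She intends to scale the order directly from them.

Repeat the pilot around OD600 0.4 before calculating the order. The reason follows from what each seed must do to become useful.

At density d, a fraction s(d) of seeds survives in graftable condition, and a fraction f(d) of those is silenced. The yield per seed is y(d) = s(d) × f(d), so the expected requirement is N = 60 ÷ y(d).

Scaling from the existing counts accepts y(1.0) as the best available yield. Yet during prolonged soaking, f rises to an early peak and then falls as bacteria become more concentrated. Staying at 1.0 could inflate the order roughly fourfold.

The peak's position rests on limited evidence, so measure y in replicate at 0.2, 0.4, 0.6, 0.8 and 1.0. For each, use a stock volume equal to final volume × d ÷ stock OD600. Soak for one day without vacuum or surfactant, sow, and score true leaves about three weeks later against equally dosed empty-vector controls. Put the highest yield into the formula, adding spare seeds for variation and for RT-qPCR confirmation of target knockdown.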